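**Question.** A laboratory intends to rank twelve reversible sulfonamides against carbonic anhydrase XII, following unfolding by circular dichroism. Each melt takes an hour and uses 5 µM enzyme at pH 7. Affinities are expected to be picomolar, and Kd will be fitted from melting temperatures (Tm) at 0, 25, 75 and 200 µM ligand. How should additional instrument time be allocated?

**Model answer.** The design relies on very strong complexes remaining at equilibrium throughout a scan. If a system relaxes more slowly than it is driven, the resulting error is systematic, and repetition cannot average it away.

With carbonic anhydrase IX, picomolar sulfonamides can give a Tm that stalls at one equivalent, a behaviour tentatively attributed to slow dissociation. For isoform XII this is only a suspicion. If it holds, all three doses would lie on the plateau, and the best inhibitors could be ranked too low.

Time should first go to measuring active enzyme and mapping the curves at 0.5–2 equivalents, alongside the high doses. Where Tm keeps increasing after saturation, ordinary fitting and replication are appropriate. Where it halts at 1:1, fix the ligand-depletion curve through the ligand-free Tm and first saturated point, omitting the remaining plateau.

That procedure needs validating in this enzyme. Reserve melts at pH 5, where sulfonamides bind less tightly, and obtain unfolding parameters there. Intrinsic constants, calculated with the pKa values of each sulfonamide and this isoform's zinc-bound water, should agree across pH within about twofold. Also schedule independent calorimetry at a pH giving nanomolar binding, such as pH 10.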